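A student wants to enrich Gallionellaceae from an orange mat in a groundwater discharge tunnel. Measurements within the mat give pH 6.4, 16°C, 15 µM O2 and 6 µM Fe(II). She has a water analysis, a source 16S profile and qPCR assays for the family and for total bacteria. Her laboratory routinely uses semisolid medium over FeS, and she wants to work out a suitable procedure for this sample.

An enrichment's composition reflects which cells multiply under the conditions where they sit. The design therefore follows from comparing that spot with the habitat.

In a semisolid tube, Fe(II) diffuses upward and oxygen diffuses downward. The gel holds cells in a band where the two meet, at roughly 10–30 µM O2 and several micromolar Fe(II). This is a poor match for mats with around 60–150 µM O2 and much more iron. Those call for liquid medium, with an FeS-free shelf to keep sinking cells off the nearly anoxic plug.

This mat, however, lives at 15 µM O2, below the roughly 25 µM under which semisolid tubes remain reasonable. Its iron also matches the band. She should use the routine design.

1. Prepare medium matching the water's major ions, with about 0.2 mM ammonium, 0.3 mM phosphate, vitamins and trace metals.
2. Mix FeS suspension 1:1 with medium, add 1.3% agarose, autoclave, and set a flat plug in each tube.
3. Add the laboratory's usual sterile semisolid overlay, typically 0.15% agarose, with pH and alkalinity adjusted using bicarbonate and CO2 after autoclaving. Leave air in the headspace.
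4. Keep uninoculated controls, and check their O2 by microelectrode and Fe(II) colorimetrically where the gradients meet.
5. Inoculate serial mat dilutions vertically through the overlay. Incubate in darkness at 16°C for about two weeks, or longer if growth is slow.
6. Harvest bands that are sharper than the chemical rusting in controls. Divide Gallionellaceae 16S copies by total bacterial copies to rank the tubes, remembering that this is not a cell fraction.
7. Pass the best culture through three or four dilution series, then check purity, since agarose may support heterotrophs.

Finally, she should compare the culture's 16S sequence with the source profile, because matching the chemistry does not guarantee recovery of the dominant lineage.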